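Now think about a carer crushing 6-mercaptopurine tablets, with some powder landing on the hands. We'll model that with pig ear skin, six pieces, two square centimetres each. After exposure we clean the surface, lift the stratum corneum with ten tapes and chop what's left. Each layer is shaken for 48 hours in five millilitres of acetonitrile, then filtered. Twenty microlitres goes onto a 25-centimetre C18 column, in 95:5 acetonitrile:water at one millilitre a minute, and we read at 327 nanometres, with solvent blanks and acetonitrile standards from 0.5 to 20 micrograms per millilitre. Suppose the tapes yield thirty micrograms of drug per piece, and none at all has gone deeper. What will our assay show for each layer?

Let's start with what reaches the vials. Thirty micrograms in five millilitres gives us 6 micrograms per millilitre from the tapes, comfortably within the calibration. Mercaptopurine is not very soluble, but this is a dilute solution with two days of shaking behind it. The deeper extract contains no drug, only whatever acetonitrile takes from skin.

Now we follow both onto the column. Mercaptopurine is small and polar, so in 95% acetonitrile it will barely be retained on C18 and should emerge near the solvent front, at roughly two to three minutes. Polar material from skin or tape can emerge there too, and solvent blanks won't show it. We are therefore relying mostly on the wavelength for selectivity.

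How much interference would matter? With a molar absorptivity of roughly 20,000, our tape extract has a drug absorbance of about 0.8 in a one-centimetre cell, and our lowest standard about 0.065. The coeluting material alone would need to match that second figure to mimic a quantifiable amount. Proteins largely stay behind in acetonitrile, and most lipids are retained beyond the front. Urocanic acid, aromatic amino acids and natural purines absorb mainly below about 300 nanometres, as do ordinary acrylic adhesives. NADH does absorb at 327, but it is scarce in excised skin and poorly extracted. A small disturbance at the front is plausible, while a substantial false peak is unlikely.

So we expect the tapes to read about 6 micrograms per millilitre, meaning 30 micrograms per piece or 15 per square centimetre. The remaining skin should show no quantifiable drug, which we report as below 0.5 micrograms per millilitre, or 2.5 micrograms per piece. Any tiny blip there should be compared with an unexposed skin extract before we think of calling it penetration.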